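In transfected Arabidopsis cell-culture protoplasts, an overnight rest makes a cytokinin-responsive luciferase reporter brighter but removes most of its response relative to background. A responsive promoter can then look unresponsive. Rest the cells for 6 hours instead, which gives less light but clearer induction.

A flat reporter does not mean that the cells have stopped responding. Expect native transcripts of cytokinin-inducible type-A response regulators to rise about fivefold by qPCR after either rest. This isn't a like-for-like comparison: the qPCR figure applies to mRNA shortly after treatment, in sorted cells without the reporter, so the readout, timing or cell population could explain the contrast.

One possible reason for the overnight loss is that accumulated luciferase masks new synthesis. Another is that the plasmid-borne promoter becomes less inducible. The shorter rest helps either way.

1. Transfect in the morning at about 25°C. The reporter alone responds weakly even with good timing, so include a positive control co-expressing a type-B response regulator. This raises hormone-specific activity roughly 2- to 30-fold, varying with promoter, regulator and run, and can double the background. Keep total DNA constant with empty vector, because extra plasmid lowers output.
2. Finish the washes and rest the cells for 6 hours.
3. Split two or more independent transfections per condition to give at least four mock and four treatment wells in total. Add D-luciferin to 200 µM.
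4. Read the baseline and confirm that paired wells agree. Reading every 5 minutes for one hour is workable.
5. Add trans-zeatin to 1 µM, or mock, and resume reading immediately for up to 10 hours.
6. Calculate the area under each curve (AUC) after treatment. Report fold induction, AUC(treated)/AUC(mock), and hormone-specific activity, AUC(treated) − AUC(mock).

If induction is still missing, measure a native cytokinin-inducible type-A transcript by qPCR. This separates a reporter problem from unresponsive cells, but does not show why the reporter fails.

The overnight loss is known for the ARR5p::LUCm3 reporter in PEG-transfected protoplasts from one dark-grown culture. An overnight rest remains fine for qPCR of the native type-A genes ARR5 and ARR7 in these cells. Another promoter may need slightly longer than 6 hours, and 8 hours is workable for a WUS reporter with co-expressed ARR2.

With other promoters, cultures, mesophyll protoplasts or stimuli, start at 6 hours too, but check before relying on an overnight rest or a negative result. Split one transfected batch between 6-hour, 8-hour and overnight rests, read with identical settings, and compare both AUC measures against replicate noise.

By default, transfect in the morning, add luciferin at 6 hours and add hormone an hour later.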